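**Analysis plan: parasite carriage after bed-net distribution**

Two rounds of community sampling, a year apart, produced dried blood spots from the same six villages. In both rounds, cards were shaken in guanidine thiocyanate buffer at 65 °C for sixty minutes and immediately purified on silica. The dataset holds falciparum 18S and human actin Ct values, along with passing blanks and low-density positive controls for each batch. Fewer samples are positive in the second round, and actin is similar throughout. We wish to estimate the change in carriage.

Before treating a fall in positives as real, we considered whether extraction could have produced it. That is a risk when spots are heated overnight in guanidine thiocyanate, because scarce Plasmodium DNA may be lost even though host DNA is recovered well. Steady actin across rounds would not exclude such an artefact.

Both rounds here used a sixty-minute lysis with no delay before purification, so the condition behind that loss was absent. The parasite controls agree with this. We will therefore apply the standard analysis, without re-extraction or any correction for recovery.

Samples will be classed as positive using the same prespecified 18S threshold in both years. Those lacking 18S will be classed as negative if actin passes, and as invalid if it does not. For each round, prevalence will be the number positive divided by the number of valid results. We will report the difference with a 95% confidence interval that accounts for clustering by village, and describe it as a change in carriage above the assay's detection limit.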